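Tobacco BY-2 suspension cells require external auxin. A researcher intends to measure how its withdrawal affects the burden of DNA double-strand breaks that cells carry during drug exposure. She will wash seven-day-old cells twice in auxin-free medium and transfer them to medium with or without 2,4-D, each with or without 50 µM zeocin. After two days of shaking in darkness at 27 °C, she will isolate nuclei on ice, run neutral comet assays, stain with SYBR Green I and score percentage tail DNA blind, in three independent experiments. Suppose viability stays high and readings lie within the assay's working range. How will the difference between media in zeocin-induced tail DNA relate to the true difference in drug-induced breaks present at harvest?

Neutral comet tail DNA rises with double-strand breakage, so the measured difference should track the true one. She should subtract each medium's drug-free value, then compare the zeocin-induced increases.

Auxin starvation might slow repair, raising tail DNA without any increase in break formation. That would matter if she were inferring chromatin accessibility or the rate of damage. Her question, however, concerns breaks present at harvest, and breaks left unrepaired belong in that total. Cold isolation limits further repair, while high viability and in-range readings make cell death and saturation unlikely explanations.

The comet difference will therefore reflect the true difference in break burden, in both direction and approximate relative size.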